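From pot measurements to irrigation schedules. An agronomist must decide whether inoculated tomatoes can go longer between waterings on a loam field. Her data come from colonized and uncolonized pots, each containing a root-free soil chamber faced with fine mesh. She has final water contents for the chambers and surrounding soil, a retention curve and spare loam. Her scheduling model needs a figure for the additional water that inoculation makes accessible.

Entering the difference between treatments could leave the crop short of water. Drying loam can lose hydraulic contact with mesh, trapping water in control chambers. Hyphae may simply restore a flow that field soil would allow anyway, so the apparatus needs calibrating first.

Pack replicate fungus-free cores, 5 cm tall, at the pots' bulk density, giving half a horizontal mesh at mid-height. Saturate them and install tensiometers 1.25 cm above and below that level. Allow evaporation from the top, log potentials and weigh twice daily.

At the moisture levels the pots reached, a larger potential difference with mesh at similar flux indicates a barrier. Calculate conductivity as K = q/(Δh/Δz − 1), where q is half the evaporated volume per area and time, Δh is lower minus upper matric head, and Δz is sensor spacing in the same units. Flag extrapolation beyond the sensors' range. Retention curves alone can miss the barrier.

Next, convert each pot's outside water content to potential, since colonized pots may be drier overall. Take this as the upper reading, find the corresponding lower readings with and without mesh, and convert both back to water contents.

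The decisive step is comparing the chambers with these predictions, allowing for replicate uncertainty, distance and drying rate. Controls should match the mesh prediction. If colonized chambers match the no-mesh prediction, bridging suffices, and these data do not justify longer intervals. Only further drying suggests extra water. Without calibration, report the difference as specific to the apparatus.

That difference is not a strict upper bound, because mesh can also hide benefits from altered soil structure. Measure retention and conductivity in intact colonized and control cores with the mesh removed, comparing at equal water content and at equal potential, as the answers may differ.

The evidence covers few soils and one fungus, and bridging is inferred. Sand may show no barrier. If your own cores show none across your drying range, omit the correction.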